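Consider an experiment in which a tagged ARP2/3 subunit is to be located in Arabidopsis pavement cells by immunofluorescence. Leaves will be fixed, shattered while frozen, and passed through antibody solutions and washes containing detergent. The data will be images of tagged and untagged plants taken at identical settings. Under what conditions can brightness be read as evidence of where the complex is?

Write the intensity at position x as approximately

I(x) = B + k·A·R(x)·C(x),

where B is background, k is detection efficiency, A is antibody access, R is the fraction retained, and C is the original amount of complex.

Untagged leaves estimate B. An actin co-stain identifies cracked cells, where A exceeds zero. Neither control separates R from C, so simple background subtraction leaves lost complex indistinguishable from absent complex.

Nor does resistance to 1% Triton in microsomes justify setting R to one. Working experience with HA-tagged ARPC4 says to expect washout during staining unless cells are pre-fixed with the crosslinker MBS. There is no established value of R to divide by, so retention must be addressed during preparation.

Therefore, pre-fix for 20 minutes with freshly diluted 400 µM MBS. Fix for another hour with 200 µM MBS, 2% formaldehyde and 0.5% glutaraldehyde. For both, use room-temperature buffer containing 100 mM PIPES, 10 mM EGTA, 4 mM MgCl₂ and 0.05% Triton, pH 6.9. Wash, freeze-shatter, permeabilize with 0.1% Triton, stain, and evaluate I − B in actin-positive cells.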